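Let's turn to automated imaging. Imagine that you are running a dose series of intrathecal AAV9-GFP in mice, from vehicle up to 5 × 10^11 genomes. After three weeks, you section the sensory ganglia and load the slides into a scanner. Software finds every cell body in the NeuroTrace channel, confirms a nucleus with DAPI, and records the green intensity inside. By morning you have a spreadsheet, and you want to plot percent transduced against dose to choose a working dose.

Before you plot anything, ask how a neuron earns a row in that spreadsheet. It has to stain with NeuroTrace, which labels ribosomal RNA. At high doses, some of the neurons brightest for GFP lack that staining, possibly because overexpression disturbs protein synthesis. The software never sees them. Other neurons die and leave nodules of satellite cells, and the spreadsheet won't tell you that either. Your top dose can therefore look both less effective and safer than it is.

How large is the error? If the true fraction is p and you miss a share m of the positives, you observe p(1 − m)/(1 − pm). Miss a quarter of them, and a true eighty percent reads as seventy-five. Your own m might be tiny, so measure it.

Keep the automatic masks, and call their number N. Now comes the essential step. With doses concealed, put those masks over unsaturated GFP images and find the unmasked cells that have neuronal size, neuronal shape and a nucleus. Tag them as Nissl-negative. List uncertain objects separately, and record tight clusters of little nuclei without counting them as neurons.

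Set one GFP threshold from identically processed vehicle ganglia. Call the positive masks P and the positive additions A. For every mouse, plot 100 × (P + A)/(N + A) together with 100 × P/N, because the correction makes sense but hasn't been validated. To catch neurons with neither signal, use a second neuronal marker, remembering that injury may dim it too.

Then assess the damage. Score neighboring H&E sections blind, running from no lesions, to extra mononuclear cells, to nodules replacing one or several neurons. Compare neurons per section, and the proportions above and below about 22 micrometers, with vehicle. Similar values argue against extensive loss, though only stereology measures it. At any dose with lesions, label your result as a percentage of surviving neurons. Where the tissue is healthy and you added almost nothing, trust the masks, and check again when the dose, lot, transgene or timing changes.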